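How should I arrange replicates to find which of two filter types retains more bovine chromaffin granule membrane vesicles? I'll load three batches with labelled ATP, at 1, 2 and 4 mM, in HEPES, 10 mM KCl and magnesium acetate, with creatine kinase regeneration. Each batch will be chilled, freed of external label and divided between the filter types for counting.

One salt concentration across several substrate levels gives me pause, because a plentiful background ingredient can alter activity. In these vesicles the chloride optimum rises with ATP, so your batches will sit at different positions relative to their peaks. That would confound a comparison of uptake between batches.

For it to bias your answer, though, the two filter types would have to receive differently loaded vesicles. You divide each suspension after loading, so chloride's effect cancels in the ratio.

Use ordinary paired replication. Put three equal aliquots from each batch on each filter type, alternating their order, subtract filter blanks and calculate the ratio within each batch. Keep the loading medium as planned.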